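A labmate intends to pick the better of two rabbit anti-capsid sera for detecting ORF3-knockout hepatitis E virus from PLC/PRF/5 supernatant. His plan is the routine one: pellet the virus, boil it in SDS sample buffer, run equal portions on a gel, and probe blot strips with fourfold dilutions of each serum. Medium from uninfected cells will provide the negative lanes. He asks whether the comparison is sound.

Go ahead with the blots as planned. Knockout virus from PLC/PRF/5 supernatant carries a quasi-envelope that blocks anti-capsid antibodies when they meet intact particles, as in a neutralization assay. Here the particles are boiled in SDS before either serum reaches them. That destroys the membrane, whatever its origin, and the capsid protein lies exposed on the blot. Differences between strips therefore reflect how well the sera detect denatured protein. He should choose the serum that gives a clean, specific capsid band at the higher dilution.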